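A layer that holds during preparation may let go when the next liquid arrives.

Cultured 293T producer cells, for example, grip their vessels weakly. Rinsing them to remove a drug that represses production tends to give lower, more variable yields, probably because the cell sheet loosens, although detachment does not explain every decline.

Likewise, chemists deposit ionic liquids on thin carbon films to see how they wet carbon. Larger doses can displace the film, so that droplets sit on the support beneath. In both cases, an inspection beforehand would find nothing wrong.

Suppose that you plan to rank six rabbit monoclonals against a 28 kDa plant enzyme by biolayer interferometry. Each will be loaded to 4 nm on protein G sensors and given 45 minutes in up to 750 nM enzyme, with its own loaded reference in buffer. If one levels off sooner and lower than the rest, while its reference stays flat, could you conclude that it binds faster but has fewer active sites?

The captured antibody corresponds to the cells or the film, and the enzyme solution to the disturbing liquid. One difference changes the control you need. On protein A and Fc receptors, some antibodies are released faster specifically when they bind antigen, so gentler handling will not help and a mock run in buffer will look sound. Suspect the same on protein G until tested. Shedding would cut the rise short, and could mimic both faster binding and lower capacity. Before drawing either conclusion:

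1. Dip equally loaded sensors into 750 nM enzyme, unrelated protein and buffer. Include an unrelated antibody in enzyme.
2. Record well past the plateau, allowing two hours.
3. Look in the raw traces for a decline steeper than the reference's, confined to the matching pair. Staying above the reference does not exclude release.
4. Couple the antibody covalently to amine-reactive sensors and compare shapes and constants. If release appears or the formats disagree, rank on the covalent values.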